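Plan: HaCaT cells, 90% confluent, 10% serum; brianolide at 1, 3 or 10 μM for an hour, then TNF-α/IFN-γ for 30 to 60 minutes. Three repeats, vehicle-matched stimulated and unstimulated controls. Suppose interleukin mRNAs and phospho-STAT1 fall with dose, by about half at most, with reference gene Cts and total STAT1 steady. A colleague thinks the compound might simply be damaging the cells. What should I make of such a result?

The damage explanation requires a substantial part of the culture to die or stop responding within the total exposure of 90 to 120 minutes. To halve the readouts through cell loss alone, roughly half the cells would have to be affected. Apoptosis generally takes longer, and nearly confluent HaCaT cells in 10% serum are fairly robust. Rapid membrane lysis is possible in principle, but on that scale it should cause obvious detachment and loss of RNA and protein.

The controls argue against this. Equal loading can conceal some cell loss, but lost cells contribute neither target nor reference, so their removal would not by itself lower interleukin mRNA relative to reference RNA, or phospho-STAT1 relative to total STAT1. Steady reference Cts and total STAT1 instead indicate a weaker response in comparably preserved material.

A subtler possibility is acute metabolic stress, which could impair phosphorylation before stable RNAs or proteins decline. However, ATP would have to fall severely to limit the kinases, and nothing described points to that. An ATP or LDH measurement at two hours would address the concern cheaply, whereas toxicity at 24 hours would say little about this window.

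The result is best read as a real, partial, dose-dependent suppression of the early cytokine response, with cell damage an unlikely explanation. It does not yet identify brianolide's target, show that reduced STAT1 phosphorylation causes the fall in mRNAs, or establish that longer exposure is harmless.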